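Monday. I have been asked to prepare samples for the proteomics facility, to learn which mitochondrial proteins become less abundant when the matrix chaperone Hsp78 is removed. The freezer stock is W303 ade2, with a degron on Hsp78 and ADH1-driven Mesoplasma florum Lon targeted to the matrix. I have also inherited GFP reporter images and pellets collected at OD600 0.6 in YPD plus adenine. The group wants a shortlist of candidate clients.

Any shortlist depends on Hsp78 actually disappearing, and those pellets probably still contain it. In ade2 cells, making the protease is insufficient: loss becomes detectable only as adenine runs out and growth slows. I need fresh cultures.

I'll grow them in synthetic medium with 50 mg/L adenine to OD600 1.2–1.5 and save an uninduced aliquot. Then I'll wash and resuspend at about OD600 3 with 1% glucose and 0–2 mg/L adenine. Loss should appear after 2–3 hours, making 4 hours a sensible harvest. Since the adenine requirement rests mostly on reporter imaging, I'll blot Hsp78 hourly and confirm that tagged GFP fades before submitting anything.

Starvation will change the proteome too, so my protease-free and degron-free controls must undergo the same shift and be harvested together with the test strain.

The promoter also needs attention. ADH1-driven protease disturbs nucleoids and mildly impairs respiratory growth. I'll put the targeted protease in place of the PIM1 coding sequence, accepting weaker depletion, and use a matching protease-only strain so that I don't mistake a Cox2 change for chaperone dependence.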